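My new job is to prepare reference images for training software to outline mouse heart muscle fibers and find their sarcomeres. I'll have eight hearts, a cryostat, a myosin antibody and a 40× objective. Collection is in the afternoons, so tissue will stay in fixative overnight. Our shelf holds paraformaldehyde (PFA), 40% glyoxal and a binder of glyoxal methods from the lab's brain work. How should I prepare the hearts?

The convenient instructions were all tuned for another organ. A preparation that preserves one tissue can distort a different one, and because it treats every sample alike, the distortion looks reassuringly consistent. Software would learn it as normal anatomy.

Brain glyoxal recipes contain acetic acid. In mouse heart, the strong version, 9% glyoxal with 8% acid, makes tissue brittle, abolishes sarcomere staining and shrinks fibers until they fill only about three-fifths of the image. My program would be trained on thin fibers, false gaps and no stripes. Weakening the recipe isn't a safe compromise, since even 0.8% acid costs most of the N-cadherin contrast, which I might want for marking cell ends. The evidence is modest, and nobody knows why heart responds this way.

I'll therefore start with 3% glyoxal in PBS alone, treating acid as an optional experiment. For 200 mL, I need 15 mL of stock and 185 mL PBS, with no ethanol either. After perfusion and overnight immersion at 4°C, the hearts will be washed and spend a night each in 15% and 30% sucrose. I'll check eosin sections for widened gaps against brief and overnight PFA controls, and then build the training set from the acid-free hearts.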